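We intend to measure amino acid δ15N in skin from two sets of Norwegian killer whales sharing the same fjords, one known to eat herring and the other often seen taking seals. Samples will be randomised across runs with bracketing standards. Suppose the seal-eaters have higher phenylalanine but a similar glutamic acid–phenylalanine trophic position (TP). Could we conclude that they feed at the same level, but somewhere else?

Instrument drift is an unlikely explanation, given your randomisation and standards. However, both halves of your conclusion rest on one marker being indifferent to diet. When a baseline marker responds to the thing being studied, it both invents a background difference and hides the real one.

Phenylalanine can be about 2‰ higher in frequent mammal-eaters from the same waters, apparently through trophic enrichment. You could therefore mistake diet for travel.

Regress phenylalanine plus lysine against bulk δ13C and δ15N. Strong relationships suggest different baselines, while weak ones favour enrichment. Then recalculate with proline, as TP = 1 + (Pro − Phe − 3.1)/4.5, which gives plausible values in these whales' skin. Because other labs get uneven results, including misranked species, confirm it against your known diets and confine comparisons to this population and tissue. For subtler contrasts, pass over threonine, which is undependable in skin, and cluster the multi-amino-acid profiles.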